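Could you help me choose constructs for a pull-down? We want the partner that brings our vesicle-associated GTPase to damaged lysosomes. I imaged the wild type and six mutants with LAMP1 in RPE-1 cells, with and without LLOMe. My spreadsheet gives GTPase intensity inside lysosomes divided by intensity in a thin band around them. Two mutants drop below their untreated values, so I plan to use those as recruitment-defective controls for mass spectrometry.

Hold off on choosing those two, because they may still be recruited. Vesicles collecting beside lysosomes land in your band, increase the denominator and lower the ratio. Such a control could still bind your partner, leading you to discard the very hit you want.

Draw intensity traces through lysosomes for every construct, with and without LLOMe. Coincident peaks would justify an overlap measure. Displaced peaks mean rescoring the entire panel for proximity.

To do that, make binary masks after median and top-hat filtering. Move a square window across them, counting LAMP1 pixels (m), GTPase pixels (p) and pixels in either mask (u). Average min(m/p, p/m) × (m + p)/(2u) wherever both are present. Settle the window size on separate wild-type pilot images, and compare independent experiments.

This score is only lightly tested and depends on mask area, so match expression, try several thresholds and track omitted windows. Also compare puncta-to-lysosome distances with locally randomized positions, since lysosomes can cluster.

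Choose mutants that gain neither overlap nor proximity, provided the wild type responds and galectin-3 staining confirms damage.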